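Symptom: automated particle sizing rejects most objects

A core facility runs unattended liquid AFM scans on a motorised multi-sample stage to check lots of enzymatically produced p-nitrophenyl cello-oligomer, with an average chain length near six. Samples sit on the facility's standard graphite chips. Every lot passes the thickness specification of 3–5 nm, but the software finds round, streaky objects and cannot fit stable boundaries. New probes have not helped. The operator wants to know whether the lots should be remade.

Keep the lots and replace the graphite with mica. On graphite, this material gives soft, circular features that the tip tracks badly, while on mica it gives rigid sheets. Both fall within your thickness window, so passing it says nothing about boundaries or widths. Smoothing the images will not correct an effect of the support.

1. Bring each lot to about 4 mg/mL in water.
2. Cleave mica, leave it untreated, and distribute 60 µL across about 1 cm².
3. Let it stand in air at room temperature for 16 hours.
4. Rinse with deionised water and chase off droplets with a light flow of carbon dioxide.
5. Edge the mica with nail polish and wait until it has set.
6. Load it on the stage under about 220 µL of 50 mM sodium acetate, pH 5.0.
7. Select tapping mode and a probe of about 0.25 N/m and 5 nm radius. Use little force, since sheets can be swept aside.
8. Before running unattended, check that forward and reverse scans agree and that a repeat scan preserves the outlines. Save phase as supporting information only, as it also responds to adhesion.
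9. Have the software accept only isolated flat sheets and take several profiles through each. Overlapping clumps can reach tens of nanometres or more. If these dominate, reduce the loading by the same factor for every lot.
10. Compare thickness with 0.5 nm per glucose unit, plus a small allowance for the label. Readings of 8–10 nm point to double sheets or longer chains.

State on each certificate that the particles were bound to mica, dried and rehydrated. This advice rests on limited, mostly qualitative evidence. Drying has unknown effects, and dilute or never-dried loading has not been evaluated against it. If the end group or chain length changes, image one lot on both supports first.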